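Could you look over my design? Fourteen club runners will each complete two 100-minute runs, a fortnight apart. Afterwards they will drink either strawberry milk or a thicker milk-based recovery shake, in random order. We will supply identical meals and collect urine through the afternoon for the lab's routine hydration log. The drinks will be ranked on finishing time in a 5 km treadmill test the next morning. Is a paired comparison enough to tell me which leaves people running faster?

Yes. Extra work would be needed if you ranked the drinks by intake minus urine. Flavoured milk is partly malabsorbed after long runs and sometimes causes diarrhoea, and that calculation treats stool water as fluid kept, so it could pick the wrong drink.

Your ranking comes from finishing times, however. Any effect of bowel losses on running is already in those times, and no retention figure enters the comparison. Subtract each runner's time after one drink from their time after the other, and report the mean difference with its confidence interval, as planned.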